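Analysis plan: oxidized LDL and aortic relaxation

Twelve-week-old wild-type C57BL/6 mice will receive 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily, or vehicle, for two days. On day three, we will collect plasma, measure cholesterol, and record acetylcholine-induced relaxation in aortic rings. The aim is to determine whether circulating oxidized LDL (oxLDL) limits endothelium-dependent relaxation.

**Depletion criterion.** Relaxation will be interpreted as a test of oxLDL only if oxLDL per mL falls beyond a cutoff fixed from pilot assay precision and vehicle variability. Cholesterol will document drug action alone. This regimen can halve LDL while oxidation of the remainder nearly doubles, so we anticipate oxLDL near 100% of vehicle. That expectation has limited support, none of it involving vascular function.

**Measurements.** Plasma will receive EDTA and antioxidants immediately. Equal volumes will be assayed for oxidized phospholipids (E06 antibody) and apolipoprotein B (apoB), with native and oxidized LDL standards. E06/apoB will be reported separately. For confirmation, we will measure 8-isoprostane in gel-filtered LDL at matched protein and multiply by LDL concentration, expressing both relative to vehicle.

**If the criterion is missed.** Unchanged relaxation will be considered uninformative about oxLDL. We will add Nox2-deficient mice to reduce oxidation, estimating the drug effect within each genotype.

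**Specificity.** Attributing an effect to oxLDL will require reversal by added oxLDL, but not by verified native LDL at equal apoB.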